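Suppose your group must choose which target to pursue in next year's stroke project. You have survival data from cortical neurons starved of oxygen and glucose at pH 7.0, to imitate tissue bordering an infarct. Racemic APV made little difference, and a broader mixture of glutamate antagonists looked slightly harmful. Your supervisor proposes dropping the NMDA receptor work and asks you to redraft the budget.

That budget depends on whether the drugs did only what you intended. These neurons carry ASIC1a, a proton-gated channel that is partly activated at pH 7.0. Glutamate makes it more responsive to acid, and so does the L-isomer in your APV. You may have closed one route to death while widening another. That cancellation is plausible but unproven, so you must test it.

Would buying pure D-AP5 settle things? You should certainly buy it. However, even antagonists that leave ASIC1a alone can make glutamate accumulate in starved cultures, and that can worsen death through the channel.

So fund one experiment first. Give vehicle or 50 µM D-AP5, and split each group so that half receives 100 ng/mL psalmotoxin-1 to inhibit ASIC1a. Match the final pH within 0.02 units and measure glutamate in the medium. If D-AP5 protects by itself, keep the target and test L-AP5 separately. If it protects only with ASIC1a inhibited, consider funding both targets. If it protects in neither condition, your supervisor has a much better case.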